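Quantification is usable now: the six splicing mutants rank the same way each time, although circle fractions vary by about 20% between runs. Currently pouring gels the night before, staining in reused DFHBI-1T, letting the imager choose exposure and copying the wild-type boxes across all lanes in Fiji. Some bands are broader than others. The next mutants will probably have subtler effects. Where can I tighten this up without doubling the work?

The copied boxes are my first suspect, because they clip broad or shifted bands. In order of payoff:

1. Integrate whole peaks from lane profiles with a consistent baseline, including both bands of any circle doublet. Try this on existing images first to see whether the scatter falls. Circles can shift or split with unchanged junctions, possibly through folding or modification, so sequence before inferring altered cleavage.
2. Fix the exposure below saturation and save raw 16-bit files, since clipped pixels distort fractions.
3. Use fresh 10 µM DFHBI-1T, with three five-minute water washes beforehand and 30 minutes of staining, since reused dye weakens and residual urea hinders folding.
4. Load an aliquot of one wild-type batch on every gel and normalise to it.

Overnight gels are fine if kept wrapped and damp. For subtle mutants, compare three independent preparations, each beside wild type on the same gel.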